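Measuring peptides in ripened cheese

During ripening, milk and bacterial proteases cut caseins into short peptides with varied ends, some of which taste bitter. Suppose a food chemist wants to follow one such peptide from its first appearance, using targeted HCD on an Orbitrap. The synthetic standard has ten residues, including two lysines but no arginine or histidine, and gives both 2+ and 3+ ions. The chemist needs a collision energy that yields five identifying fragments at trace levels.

Compare each charge with the number of Arg, Lys and His residues. Here, 3+ exceeds that number, leaving a mobile proton that can ease cleavage. Its best normalized collision energy may lie in the mid-teens, roughly half the customary 30, while 2+ may need ten units more. Settling for the low twenties can sacrifice long fragments, five of which may already be strong at gentler settings. These estimates vary with peptide and instrument, so test 4 to 42 in increments of 2. Among fragments at least three residues long, find the fifth strongest at each energy, and choose the energy where it is most intense.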